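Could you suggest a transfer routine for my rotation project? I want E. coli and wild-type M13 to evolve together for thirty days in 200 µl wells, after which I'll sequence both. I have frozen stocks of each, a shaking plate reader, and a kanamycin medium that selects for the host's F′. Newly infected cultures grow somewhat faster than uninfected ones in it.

Build the routine around the fact that you need two lineages to survive, and one lives inside the other without being essential to it. Propagating a host preserves such a resident only if inheritance and new infections make up for the cells that lose it.

For M13, that balance probably tips as infections age, phage output drops and uninfected daughters appear. Kanamycin won't remove those daughters, because they still have F′. With dilution alone, you could reach day thirty with only one partner to sequence.

In fact, most populations can lose this phage despite its early growth advantage, whereas adding about 1% uninfected ancestor at every transfer can retain it. Each evening, start the ancestor from frozen stock in your medium. Next day, dilute it 1:100 and put 2 µl into each new well with 196 µl of medium and 2 µl of yesterday's whole culture. This assumes similar densities before dilution, so correct for any difference. Keep the supplement small, since you want the hosts to evolve, and give it to uninfected controls as well.

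The plate reader can't confirm infection, as populations may keep growing quickly without phage. Every fifth day, including day thirty, spot 2 µl of each population's filtrate on a 0.7% agar overlay containing ancestor, and use PCR to investigate negatives.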